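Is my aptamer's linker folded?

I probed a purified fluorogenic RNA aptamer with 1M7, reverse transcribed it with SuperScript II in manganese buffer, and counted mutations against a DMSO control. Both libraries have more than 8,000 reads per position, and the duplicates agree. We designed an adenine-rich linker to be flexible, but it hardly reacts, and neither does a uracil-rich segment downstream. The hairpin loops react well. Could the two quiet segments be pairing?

The usual approach is to put all four bases on one scale and read low reactivity as a sign of constraint. Its weak point is that a protocol may under-report one base. This can happen when NAI adducts are read as mutations by TGIRT-III, where adenine may respond least and an open, adenine-rich linker can look paired.

You used 1M7 with SuperScript II and manganese, so that concern does not carry over. Flexible adenines normally show up well with your protocol, and the ordinary interpretation stands.

Subtract the DMSO mutation rate from the treated rate at each position, normalize the whole profile together, and give it to your folding program with the adenines included. Then see whether the model joins the linker to the downstream segment. If the two are complementary, an unintended helix is a good explanation for their both being quiet.

Reactivity does not identify pairing partners directly. To confirm the contact, disrupt the downstream side by mutation and check whether the linker becomes reactive.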